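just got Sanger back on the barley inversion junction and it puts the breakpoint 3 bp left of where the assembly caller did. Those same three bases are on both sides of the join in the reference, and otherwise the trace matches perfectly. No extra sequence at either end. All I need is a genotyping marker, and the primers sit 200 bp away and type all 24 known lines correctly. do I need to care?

No, your marker is fine to use as it is. Those three shared bases are microhomology. They could have come from either side of the join, so placing the breakpoint before or after them gives exactly the same sequence. The caller and your Sanger alignment have simply picked different ends of that interval, and both are correct.

Primers 200 bp away give the same product under either description, and a clean trace plus 24 correctly typed lines is good validation. Just record the breakpoint as a 3 bp interval, with the reference version, and get on with genotyping.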